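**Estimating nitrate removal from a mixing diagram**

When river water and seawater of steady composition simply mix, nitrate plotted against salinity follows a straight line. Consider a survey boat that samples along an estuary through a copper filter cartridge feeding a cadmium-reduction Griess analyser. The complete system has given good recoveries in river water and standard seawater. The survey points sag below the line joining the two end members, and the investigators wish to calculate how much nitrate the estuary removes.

The intake must be cleared before the sag is interpreted, because copper can produce apparent removal by lowering readings by a fifth to nine tenths. The likely agent, though not directly confirmed, is Cu(I), which breaks down the diazonium intermediate. Estuarine thiols and chloride seem to stabilise it. Good recoveries in river water, standard seawater or their mixtures therefore give no assurance, and neither does the reductor's own metallic copper coating.

Collect fresh water along the salinity gradient. Pass replicate portions through the cartridge and through a polymer filter in a plastic holder, reproducing the survey's contact times. At each salinity, calculate percentage bias as 100 × (cartridge/plastic − 1). If the deficit exceeds replicate variation, repeat the transect with the plastic intake. A uniform correction fails because the error tends to increase seaward.

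Confirm the new readings against simultaneous bottles filled away from the inlet, and redraw the mixing line. Only then calculate the percentage deficit at each salinity as 100 × (1 − observed/expected), taking the expected concentration from that line.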